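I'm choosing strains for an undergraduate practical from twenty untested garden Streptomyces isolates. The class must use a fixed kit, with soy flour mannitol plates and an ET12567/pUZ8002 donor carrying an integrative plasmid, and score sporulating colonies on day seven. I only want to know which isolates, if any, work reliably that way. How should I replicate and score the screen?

Best answer. Putting unfamiliar strains through one procedure normally undercounts those that can accept DNA, because their requirements differ. Some of yours may give nothing on the kit's agar and do well on another.

That misleads only if you read a blank plate as meaning that the strain can't be conjugated. Your question is whether it works with the fixed kit, and an isolate needing another agar, another donor or more time would fail for your students too.

So screen exactly as the class will work. Run three independent matings per isolate on different days, each with a plasmid-free donor control. Count on day seven, confirm a few colonies by PCR, and choose isolates that give countable plates and clean controls every time.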